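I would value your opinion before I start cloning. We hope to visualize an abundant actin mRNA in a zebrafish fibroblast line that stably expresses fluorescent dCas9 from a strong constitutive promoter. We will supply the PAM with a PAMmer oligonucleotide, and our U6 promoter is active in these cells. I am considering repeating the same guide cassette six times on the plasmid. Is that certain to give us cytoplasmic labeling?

The usual design uses one cassette, which can leave too little dCas9 relocating and make a usable spacer look dead. Extra copies increase relocation in human U2OS cells, but no, success isn't certain in fish cells, and six isn't a proven optimum.

Build it with an mCherry marker and test it against one copy. Give both PAMmer and copy-matched non-targeting controls, holding total DNA constant. In marked cells, measure cytoplasmic intensity and its ratio to nuclear intensity. Adopt the repeats if they improve labeling beyond their control and smFISH confirms the target.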